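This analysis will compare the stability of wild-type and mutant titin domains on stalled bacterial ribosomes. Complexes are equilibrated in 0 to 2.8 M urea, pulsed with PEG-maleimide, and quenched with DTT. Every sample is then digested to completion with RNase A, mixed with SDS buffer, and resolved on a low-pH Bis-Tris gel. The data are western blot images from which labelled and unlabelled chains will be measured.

We will quantify both species in ordinary level rows. Lane-specific tracking is needed when intact peptidyl-tRNA is loaded, since it can run faster after intermediate urea despite SDS. Here the tRNA is removed from every sample before electrophoresis, so that cause is absent and no additional mobility control is planned. We will calculate labelled/(labelled + unlabelled) from unsaturated bands and fit two-state curves, fixing each m-value at that of the corresponding isolated domain. Stabilities will be compared as m times the midpoint. Any uneven migration will be investigated as a sample or gel problem.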